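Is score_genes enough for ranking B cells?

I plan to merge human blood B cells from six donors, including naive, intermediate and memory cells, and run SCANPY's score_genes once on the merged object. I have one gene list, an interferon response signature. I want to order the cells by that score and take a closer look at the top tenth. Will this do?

Best answer: Average expression varies widely among the genes in SCANPY's highest bin, so abundant markers in blood cells get poorly matched controls, and each list carries its own offset. That matters when several signatures compete to label related states, because one can win regardless of identity. For that job, you would match controls to each marker with Adjusted Neighborhood Scoring.

You have a single signature, scored once across all cells. An offset shared by every cell leaves their order unchanged. Run score_genes as planned and take your top tenth.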